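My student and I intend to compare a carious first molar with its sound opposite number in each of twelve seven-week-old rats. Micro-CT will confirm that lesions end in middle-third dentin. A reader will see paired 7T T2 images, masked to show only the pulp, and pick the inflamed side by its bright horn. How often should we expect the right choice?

A visible cavity could give the answer away, but your masking prevents that.

The difficulty lies in asking someone to choose by a feature that both alternatives may possess. However reliably it accompanies disease, it can't discriminate if it accompanies health just as reliably.

Your reader will usually face two bright horns, so expect performance near chance. You might then conclude that the carious pulps are uninflamed, although lesions of this depth do produce sparse inflammation.

In young rats, a bright horn neither establishes nor excludes early pulpitis. Let the reader answer "indistinguishable", and settle the comparison with CD43 and CD68 staining, which should show scattered cells under the lesions and none in sound horns. If you want stages that MRI is more likely to distinguish, add inner-third lesions and exposures. In the former, look across adjacent slices for a broader bright area, without expecting a higher peak. In the latter, look for the focal dark zone that accompanies the heaviest inflammation.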